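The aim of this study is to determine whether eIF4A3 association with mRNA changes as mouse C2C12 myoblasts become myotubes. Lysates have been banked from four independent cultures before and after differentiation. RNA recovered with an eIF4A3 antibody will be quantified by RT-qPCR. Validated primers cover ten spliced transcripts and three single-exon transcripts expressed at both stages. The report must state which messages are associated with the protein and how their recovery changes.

**Background.** Each amplicon will be compared with itself in a matched control immunoprecipitation (IP) at the same stage. The single-exon transcripts will form a comparison class in which weak binding is expected to be possible, because eIF4A3 and Casc3 crosslink to this class above control levels in human cells. Using a reference that is k-fold above background would understate enrichment about k-fold. Moreover, if differentiation halved recovery of both target and reference, their ratio would show no change.

**Measurements.** Every lysate will supply an input, an eIF4A3 IP, and an IP with an equal mass of matched IgG. All thirteen amplicons will be measured in each fraction, with no-RT controls.

**Calculation.** Percent input will equal 100 × f × 2^(Cq_input − Cq_IP), with f defined as input volume divided by lysate volume per IP. Enrichment will equal specific percent input divided by IgG percent input, and both recoveries will be tabulated. Log enrichments and their paired differences between stages will be summarized across cultures with confidence intervals.

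**Low signals.** IgG values below the quantification limit will be replaced by that limit, and the enrichment marked as a lower bound. Changes will not be inferred from two lower bounds. These cases, and comparisons between targets, will use percent input. Spliced-to-intronless ratios will be described only as a preference for spliced RNA.

**Specificity.** IPs will be repeated after eIF4A3 depletion confirmed by immunoblot, since IgG cannot expose cross-reactivity. Specific recovery should decline. Depleted samples will use their own inputs, because RNA abundance and localization may shift.

**Uncertainty.** Published observations are inconsistent, and certain intronless RNAs appear unbound in qualitative assays. The bias could thus be negligible for some references in these cells. A transcript will be designated negative only if, at both stages, its recovery is close to IgG and unchanged by depletion.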